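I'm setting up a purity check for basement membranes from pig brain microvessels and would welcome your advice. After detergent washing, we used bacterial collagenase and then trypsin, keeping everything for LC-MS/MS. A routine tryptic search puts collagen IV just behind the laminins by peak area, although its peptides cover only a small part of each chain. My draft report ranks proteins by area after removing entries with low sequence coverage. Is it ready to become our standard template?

As drafted, your report could erase a major component and make a sound preparation look collagen-poor. Collagenase turns the triple helix into fragments your search overlooks, so sparse coverage is expected. Strong collagen IV signal is still plausible because you retained the whole digest. The likely explanation, not yet tested, is that its resistant NC1 domains yield intense tryptic peptides.

Remove the coverage filter while keeping your normal identification confidence criteria. Map the collagen IV peptides to see whether NC1 carries most of the area. Spin an aliquot of digest saved before desalting, or from the next batch, and use microscopy to confirm that no membrane remains.

Then report each chain and family as 100 times its area divided by all matrix area. Track cellular contaminants separately for your purity assessment. Use an α1 signal about double that of α2 as a rough consistency check.

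In retinal vessels, collagen IV should account for around a sixth of matrix signal. Pig brain may differ, so derive acceptance limits from your own replicate batches.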